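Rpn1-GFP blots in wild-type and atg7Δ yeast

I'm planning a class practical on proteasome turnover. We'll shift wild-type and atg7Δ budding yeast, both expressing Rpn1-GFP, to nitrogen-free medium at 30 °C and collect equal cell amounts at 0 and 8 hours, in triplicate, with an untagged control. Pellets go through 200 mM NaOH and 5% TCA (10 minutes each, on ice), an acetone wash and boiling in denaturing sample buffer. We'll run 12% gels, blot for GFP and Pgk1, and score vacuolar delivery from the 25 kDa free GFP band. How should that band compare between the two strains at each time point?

The GFP starts attached to Rpn1, in a fusion of roughly 135 kDa that resides mostly in nuclear and cytosolic proteasomes. Nitrogen starvation sends some of these to the vacuole by autophagy, which requires Atg7. There Rpn1 is digested, while the compact GFP fold resists proteolysis and accumulates. Some GFP is eventually degraded, so the band somewhat understates delivery, but eight hours is ample for a visible signal. Vacuolar acidity dims fluorescence without preventing antibody detection.

The main alternative source is cleavage during extraction. To mislead, this would have to release an appreciable amount of a discrete GFP-sized fragment. Ten minutes in cold 200 mM NaOH causes very little peptide-bond hydrolysis, and alkali followed by TCA leaves proteases little opportunity to act. Cold TCA is likewise too mild to cut the backbone appreciably. Any general clipping would also appear at time zero and in atg7Δ, so the design would expose it.

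Free GFP could instead be lost along the way. However, whole cells are processed, so no vacuolar fraction is discarded. TCA precipitates GFP with the other proteins, acetone removes acid and lipid, and boiling in sample buffer redissolves it. A 12% gel resolves it well. The large fusion may transfer less efficiently, which would distort a percentage-cleaved calculation but would not affect comparison of free GFP between lanes. Pgk1 is stable enough over this period to check loading, and the untagged strain identifies cross-reacting bands.

At 0 hours, free GFP should be absent or very faint in both strains, provided the cultures are in exponential growth. At 8 hours, wild type should show a clear band near 25 kDa, while atg7Δ should show little or none and retain the full-length fusion. That difference can be scored as autophagy-dependent vacuolar delivery, as planned.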